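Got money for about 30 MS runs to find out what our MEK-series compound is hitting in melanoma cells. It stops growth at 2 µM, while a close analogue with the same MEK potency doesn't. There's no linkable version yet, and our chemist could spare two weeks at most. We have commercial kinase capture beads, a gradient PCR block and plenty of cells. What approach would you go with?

I'd use thermal profiling in intact cells as the main experiment, with kinase bead competition alongside. Neither needs a linker, and your analogue lets you subtract the shared MEK effects. First check that both compounds suppress phospho-ERK equally at 2 µM, at one and 24 hours, since different cellular exposure could explain everything.

Spend 12 runs on DMSO, active and analogue in quadruplicate, treating for an hour at 5 to 10 µM. Heat aliquots for three minutes at eight temperatures from about 46 to 60 °C, then pool each series into one sample (the PISA format). Lyse in 0.4% NP-40, spin hard and analyze the supernatant by DIA. Confirm MEK stabilization by blot before submitting anything.

Use nine runs for the same three conditions in triplicate on the beads, preincubating lysate with 10 µM compound. This catches kinases that barely shift thermally, although allosteric binders may not compete.

Keep nine for a dose series on proteins affected only by the active compound, favoring those engaged near 2 µM. Then test whether knockout or overexpression changes sensitivity.

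Your chemist's time is best spent on a few more analogues to see whether binding tracks growth arrest. If nothing emerges, check for mitotic arrest and impaired respiration, both common off-target effects, then select and sequence resistant clones.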